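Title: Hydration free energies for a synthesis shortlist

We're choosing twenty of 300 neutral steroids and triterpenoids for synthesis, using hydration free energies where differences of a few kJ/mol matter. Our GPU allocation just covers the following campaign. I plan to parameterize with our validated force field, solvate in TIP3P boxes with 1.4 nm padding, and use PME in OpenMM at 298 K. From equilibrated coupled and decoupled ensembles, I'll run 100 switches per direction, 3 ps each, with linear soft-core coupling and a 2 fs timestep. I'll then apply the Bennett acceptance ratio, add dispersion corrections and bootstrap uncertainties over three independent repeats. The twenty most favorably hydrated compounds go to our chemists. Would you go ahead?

Resolving a few kJ/mol requires errors that are small or nearly constant across compounds. Much of the setup looks adequate for that. Neutral solutes avoid net-charge artifacts under PME, 1.4 nm of padding is reasonable, and 2 fs is fine with the usual hydrogen constraints. TIP3P has systematic errors, but with a validated force field and dispersion corrections I see no reason to replace it.

The 3 ps switches are more troubling. Inserting a steroid or triterpenoid means displacing roughly fifteen to twenty-five waters and organizing a hydration shell, while water takes a few picoseconds just to rearrange its hydrogen bonds. Soft-core potentials remove the endpoint singularity but cannot speed that response. Insertion will force water aside, and deletion will finish before the cavity relaxes. My rough expectation is dissipation of tens of kT or more, leaving little or no overlap between forward and sign-reversed backward work distributions from 100 switches each.

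The Bennett estimator is valid at any switching speed given enough samples, but here it would depend on rare trajectories you are unlikely to collect. It can still return a number, and repeats and bootstraps can agree while sharing its bias. Similar scaffolds may cancel some error, but dissipation varies with size, shape and hydroxylation, so the remainder could easily reorder your shortlist.

I would not launch this as written, because I am fairly confident the risk of misranking is high. First, pilot a few compounds spanning size and polarity with switches of roughly 30 to 300 ps, choosing a duration that gives work overlap and agrees with an equilibrium lambda-window calculation. Second, pay for those longer switches by screening all 300 with a cheap continuum solvation model, accepting clear leaders and simulating only as many contenders near the cutoff as the remaining allocation allows. Some borderline choices may stay unresolved, but your chemists would know which ones they are.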